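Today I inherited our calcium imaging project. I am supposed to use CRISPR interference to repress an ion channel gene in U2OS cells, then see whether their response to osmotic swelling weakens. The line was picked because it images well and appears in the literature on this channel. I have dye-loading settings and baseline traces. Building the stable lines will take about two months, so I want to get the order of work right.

I should confirm that U2OS transcribes this channel before building anything. Repressing a silent promoter would teach me little, and precedent does not establish abundance. I will take controls from several unrelated RNA-seq studies and compute 1,000,000 × channel value / protein-coding total. If that stays below about one while the housekeeping gene TBP is well detected, I will shortlist expressing lines instead. Stocks vary, so raw qPCR Ct values and a validated antibody on our own cells will settle the choice. Guide cloning waits until expression is clear.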